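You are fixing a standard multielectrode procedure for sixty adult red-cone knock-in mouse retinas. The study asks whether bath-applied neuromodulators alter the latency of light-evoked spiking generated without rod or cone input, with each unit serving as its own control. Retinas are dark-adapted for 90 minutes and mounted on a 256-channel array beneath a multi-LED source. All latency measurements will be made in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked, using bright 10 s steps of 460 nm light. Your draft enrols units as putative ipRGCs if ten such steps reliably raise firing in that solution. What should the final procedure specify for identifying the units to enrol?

It helps to picture one unit at enrolment, at baseline and under the neuromodulator. It sits on the same electrode, in the same blockers, receiving the same blue step. Enrolment therefore tests the very response whose latency you will measure, and differences between cells or retinas largely cancel within each pair of measurements.

Pairing would not reveal a fault present throughout, such as surviving rod or cone input. Blue light does stimulate those receptors, so colour alone proves little. However, DL-AP4 interrupts transmission to ON bipolar cells, DNQX blocks the OFF pathway and much of the excitation reaching ganglion cells, and your block is verified. The red-cone knock-in and multiple LEDs would allow stimuli designed to isolate melanopsin, but their value lies in separating signals while the circuit is working. Here they would add calibration and light exposure, and their lower contrast could exclude weakly responding cells.

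Could a unit respond without containing melanopsin itself? It could, because gap junctions survive these blockers, and ipRGCs can drive coupled spiking amacrine cells. Yet that firing is still generated without rod or cone input, which is what you are studying, and the word putative allows for it. Gap junction blockers would bring their own effects on excitability.

Finally, consider whom the rule leaves out. Requiring reliable responses favours stronger cells, but you cannot measure latency well in a cell that rarely responds. Ten seconds gives slow melanopsin responses time to develop, and ten repeats guard against chance bursts. Demanding a slow onset as well would be harmful, since you would be selecting on your outcome and discarding fast ipRGCs.

Enrol units as putative ipRGCs when ten bright 10 s steps of 460 nm light reliably raise firing in 80 µM DNQX and 130 µM DL-AP4, with transmission verified as blocked, just as drafted. You can be confident that this criterion fits the question without a further identification test.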